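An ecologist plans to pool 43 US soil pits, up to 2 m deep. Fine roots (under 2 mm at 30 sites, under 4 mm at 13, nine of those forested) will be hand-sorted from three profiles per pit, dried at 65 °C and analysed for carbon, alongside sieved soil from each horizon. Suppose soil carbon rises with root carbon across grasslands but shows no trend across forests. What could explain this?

I first wonder whether forests and grasslands were measured alike. Nine of the thirteen 4 mm sites are forested, and woody roots of 2–4 mm weigh a lot, so the error won't cancel between the groups. At a rough guess, it could inflate root carbon at those sites by half, or even double it. But root stocks across US climates probably span about tenfold, so this should weaken a strong relationship without erasing it. It would matter mainly if the forests' range were narrow or those nine sites were carbon-poor, which refitting without them would check.

What else differs? In grasslands, roots supply much of the carbon input, turning over right beside the minerals that stabilise their residues. Forests also receive large inputs of leaves and wood, often building organic horizons. Their fine roots mix short-lived tips with long-lived woody transport roots, so standing mass is a poorer guide to annual input. Roots and their fungi can also stimulate decomposition, offsetting what they add.

I would therefore read the contrast as most likely ecological. Root carbon tracks the dominant input in grasslands, while forest soil carbon depends more on litter, climate, mineralogy and decomposition. These pits alone won't establish which mechanism dominates.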